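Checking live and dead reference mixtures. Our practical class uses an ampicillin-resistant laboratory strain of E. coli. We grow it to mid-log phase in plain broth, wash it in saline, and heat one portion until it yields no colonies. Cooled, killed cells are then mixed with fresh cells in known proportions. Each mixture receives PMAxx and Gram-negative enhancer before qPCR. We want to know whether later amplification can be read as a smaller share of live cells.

1. Review what the cells have encountered. After ampicillin exposure, PMAxx with enhancer can suppress the signal even from resistant E. coli, so susceptibility assays need dye conditions chosen with drug-exposed controls. These cells have seen only plain broth and saline. Carrying resistance is not the same as meeting the drug, so keep the enhancer and use the standard procedure.
2. Split each mixture into dyed and undyed portions. The undyed portion accounts for differences in total DNA.
3. Give the dyed portion 1× enhancer and 25 µM PMAxx. Allow 10 minutes in darkness for entry into damaged cells, then illuminate for 10 minutes on ice to attach the dye to their DNA.
4. Run all-live, all-killed and no-template controls. They check for loss of live signal, incomplete suppression and contamination, respectively.
5. Calculate ΔCt = Ct with dye − Ct without dye. Expect little shift for live cells and a large shift for killed cells.
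6. If the controls pass, read a larger ΔCt as a smaller live share. No antibiotic-exposed controls are needed.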